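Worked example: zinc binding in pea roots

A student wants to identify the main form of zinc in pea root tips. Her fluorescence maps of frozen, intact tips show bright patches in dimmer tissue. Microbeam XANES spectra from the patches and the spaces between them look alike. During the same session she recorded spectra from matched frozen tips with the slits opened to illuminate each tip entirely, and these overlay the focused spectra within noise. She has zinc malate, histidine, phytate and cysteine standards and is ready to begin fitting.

A hasty reading of matching spectra on and off bright patches can assign the wrong dominant ligand to a tissue. This happens when the dimmer points were usable only because they were still fairly rich in metal, while much of the total lay in dilute regions with different chemistry. The informative comparison is between the patches and the bulk.

The student already has that comparison. With the slits open, the beam sampled entire tips, dilute regions included, and the spectrum stayed the same. A large pool with a distinguishable spectrum would have changed it. Because the tips were intact and frozen, grinding cannot have altered the binding either. She can proceed with the ordinary analysis.

1. Put the sample spectra and standards on one energy scale, using a zinc foil reference.

2. Subtract the pre-edge background and normalize every spectrum in the same way. Confirm that successive scans show no beam-induced change before averaging them.

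3. Fit each spectrum as a sum of standards with non-negative fractions, using the same standards and energy range throughout. Check that the fractions total about one.

4. Inspect the residuals, and keep an additional component only if it clearly improves the fit. As a visual check, zinc histidine has an edge about 1 eV below zinc malate and a lower, broader white line.

5. Report the fractions and their uncertainties for the root tip as a whole, quoting the open-slit fit and showing the focused spectra beside it.

The components should be named as ligand types, since a malate contribution may also represent citrate or hydrated zinc. Within that usual limit, her straightforward interpretation is right: the form that dominates the patches also dominates the tip, and no further sampling is required.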